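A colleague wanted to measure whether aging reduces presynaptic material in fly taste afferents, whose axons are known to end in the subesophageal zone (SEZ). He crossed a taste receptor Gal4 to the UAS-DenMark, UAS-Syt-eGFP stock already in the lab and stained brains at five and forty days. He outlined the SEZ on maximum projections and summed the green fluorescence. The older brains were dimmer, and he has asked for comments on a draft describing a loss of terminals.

The afferents do terminate in the SEZ, but the outline may contain green that is not theirs. This reporter can label the region aberrantly, apparently without needing Gal4. A regional sum combines that background with real terminals, so a change in either could make old brains dimmer. More flies would not separate the two.

The essential addition is a set of reporter-only animals at both ages. He should cross the same stock to flies without Gal4, age the progeny with a new experimental cohort, and stain and image everything identically. Support for the artifact is only qualitative, and neither its size nor its dependence on age is established, so he must measure it himself.

He should also map the afferents separately with a membrane marker and replace projections with single optical sections. Only signal that follows the axons and clearly exceeds the range of age-matched controls at that position should enter the comparison. Tagged Bruchpilot-short, with its own driverless control, can help where the two overlap.

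If the controls are blank at both ages, this objection falls away. Until then, the claim should wait.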